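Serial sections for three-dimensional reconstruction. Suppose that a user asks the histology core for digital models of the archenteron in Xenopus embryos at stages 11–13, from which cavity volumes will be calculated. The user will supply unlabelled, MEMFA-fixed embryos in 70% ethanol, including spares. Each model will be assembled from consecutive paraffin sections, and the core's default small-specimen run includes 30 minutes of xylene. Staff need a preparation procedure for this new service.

1. Dehydrate in absolute ethanol, then absolute isopropanol, for one hour each, to remove water.
2. Clear in pure xylene for 12–16 hours. Models need intact sections, and bench practice indicates that these yolk-rich embryos cut better this way, despite the brittleness warning behind our short default.
3. Infiltrate for one hour in 65°C paraffin to support the tissue during cutting.
4. Pilot this on spares against the default, counting intact sections blind, since the gain is unmeasured. If overnight clearing does better, use it for the reconstruction specimens.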